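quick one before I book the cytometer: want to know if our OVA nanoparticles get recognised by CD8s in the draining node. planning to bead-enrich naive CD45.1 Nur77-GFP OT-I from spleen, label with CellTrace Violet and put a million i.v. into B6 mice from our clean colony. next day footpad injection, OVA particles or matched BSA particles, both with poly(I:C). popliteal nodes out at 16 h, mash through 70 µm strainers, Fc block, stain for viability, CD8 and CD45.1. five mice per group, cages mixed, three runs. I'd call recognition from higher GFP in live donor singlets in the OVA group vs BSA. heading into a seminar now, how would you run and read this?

Nur77-GFP suits this question because it mainly reports T cell receptor signalling. Poly(I:C) can raise CD69 through interferon, but should have little effect on this reporter, and the BSA group controls for both adjuvant and basal GFP. Sixteen hours is reasonable for drainage, presentation and GFP accumulation, although too early for CellTrace dilution. A million donor cells could distort later expansion, but helps detection now. Rejection across the CD45 difference is implausible over two days.

The more serious issue is which cells reach the cytometer. At around 16 hours, T cells that have found antigen are often held in stable contacts with dendritic cells. Mashing releases free lymphocytes well but recovers dendritic cells and their attached partners poorly. Responding OT-I cells may remain with stroma on the strainer, while conjugates that pass through are removed by the singlet gate. This loss would fall selectively on the OVA group, leaving a sample enriched for recent arrivals and cells that never met antigen. Real recognition could then appear as few donor cells with little GFP increase, and the BSA control would not correct it.

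Enzymatic digestion followed by EDTA should release many of these cells. It could allow some new antigen contact in the tube, but a short digestion is too brief for much new GFP to be made and mature. The bias from mashing is mainly towards a false negative, so a clear increase would remain meaningful.

Selective loss is a substantial risk, though its size is uncertain, and it justifies two changes. Digest both groups' nodes with collagenase and DNase for roughly 20 to 30 minutes, finishing with EDTA and pipetting before straining. Also add counting beads to measure donor recovery per node. Higher GFP with OVA would then support recognition with good confidence, whereas flat GFP with fewer donors than in the BSA group should be read as inconclusive.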